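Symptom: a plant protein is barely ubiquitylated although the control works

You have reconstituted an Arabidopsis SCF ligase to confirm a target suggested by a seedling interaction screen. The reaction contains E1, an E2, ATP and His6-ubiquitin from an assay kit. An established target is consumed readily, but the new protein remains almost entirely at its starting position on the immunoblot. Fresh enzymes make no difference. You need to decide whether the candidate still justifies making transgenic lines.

**Possible cause.** The kit's ubiquitin may be holding this particular protein back. His6 on ubiquitin can sharply reduce modification of one target and leave another target of the same ligase untouched. Your control shows that the enzymes are active, but it cannot exclude this problem. Support for the effect is limited, and its frequency with plant ligases is unknown, so test it directly before abandoning the candidate.

**Test.**

1. Obtain untagged ubiquitin. Prepare four reactions, pairing the candidate and the established target with each form of ubiquitin at equal concentration. Add ligase-free partners for all four.
2. Change nothing else, especially the E2. If you need starting amounts, use 75 µM ubiquitin, 0.2 µM target, 170 nM E1, 0.25 µM E2, 50 nM neddylated SCF and 5 mM Mg-ATP at 30°C.
3. Withdraw portions into SDS sample buffer after 0, 2, 5, 15, 45 and 90 minutes.
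4. Detect the targets with their own antibodies, as anti-His cannot see untagged ubiquitin.
5. From unsaturated images, obtain the fraction converted, 1 − U(t)/U(0), where U is the unmodified band. Compare early ligase-dependent rates, because ladder brightness varies with the antibody.

**Act on the outcome.**

| Effect of untagged ubiquitin | Next action |
|---|---|
| Only the candidate improves. | Discard the earlier comparison and repeat it with untagged ubiquitin. |
| Both targets improve similarly. | Investigate the kit stock or a general defect caused by the tag. |
| Neither improves. | Try other E2s individually, then check folding, ligase binding and any priming modification. |

**Further notes.** Adding Flag-ubiquitin can show whether the trouble is specific to His6, but validate Flag against untagged ubiquitin for each target before adopting it. Ligase-dependent products already seen with the kit remain valid positives. Even a full rescue leaves regulation in seedlings to be demonstrated.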